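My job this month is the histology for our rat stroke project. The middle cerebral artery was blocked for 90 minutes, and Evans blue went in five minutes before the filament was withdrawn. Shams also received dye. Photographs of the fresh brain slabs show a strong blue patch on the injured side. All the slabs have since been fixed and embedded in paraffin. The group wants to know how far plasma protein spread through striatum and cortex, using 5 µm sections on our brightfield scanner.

Those patches formed when returning blood brought in dye-bound albumin, which escaped from damaged vessels. The camera saw that color in thick, fresh tissue, whereas I will see a few processed micrometers. In post-ischemic kidney, such sections can show blue blood but no leaked dye, even when the organ was dark blue. Thinness and loss during processing are both possible reasons. If brain behaves similarly, outlining blue would give me a map of blood and miss the leak. I should detect the albumin itself.

First, I'll outline gross leak on each photograph as an independent reference.

Second, I'll immunostain for albumin. After retrieval and peroxidase quenching, I'll try rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C. Then come peroxidase-linked secondary at 1:400 for 50 minutes, diaminobenzidine (DAB) for five minutes and hematoxylin for one. I'll tune the conditions until sham cortex and striatum show little staining outside vessels.

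Third, I need no-primary and DAB-only slides from injured brain, because hemoglobin in trapped cells or small bleeds could give a convincing false brown.

Fourth, I'll calculate 100 × albumin-positive area outside vessels / tissue area for each region. I'll leave out the choroid plexus and other normally permeable sites.

Fifth, I'll keep the next section unstained to look at reperfusion. Blue red cells should represent blood that arrived after injection, and swollen vessels full of them would suggest trapping. Capillaries holding only unstained cells may never have reopened, so I can't call their barrier intact.

Finally, I'll lay both slides beside the photograph. The kidney evidence is sparse and qualitative, and I don't know that it transfers to brain, so I'll try the bluest specimen before cutting the rest. Brown staining that matches the gross patch would support the map even if the unstained tissue is colorless. It still won't tell me when the albumin escaped.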